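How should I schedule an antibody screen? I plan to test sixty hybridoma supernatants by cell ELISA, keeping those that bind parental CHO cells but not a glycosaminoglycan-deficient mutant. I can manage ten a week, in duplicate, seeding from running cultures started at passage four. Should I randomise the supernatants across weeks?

Your negative reference will be dividing throughout, and a minority without its defining defect can gradually replace the rest. Cloners meet this pattern when a bacterial antiviral operon comes back broken from an ordinary host, possibly because cells with working copies fare worse.

Here the unwanted cells would be those making heparan sulfate. They would light up your negative wells, so you would discard the very antibodies you want. Randomising only changes which ones you lose.

Such cells can overrun even an early-passage mutant stock within weeks, though their origin and the frequency of the problem are unknown. Stain both lines with 10E4 for flow cytometry on every screening day. If the mutant is mixed, plate at 0.5–1 cell per well, test about twenty clones and freeze a negative one early. Schedule the screen around that clone, and keep staining weekly.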